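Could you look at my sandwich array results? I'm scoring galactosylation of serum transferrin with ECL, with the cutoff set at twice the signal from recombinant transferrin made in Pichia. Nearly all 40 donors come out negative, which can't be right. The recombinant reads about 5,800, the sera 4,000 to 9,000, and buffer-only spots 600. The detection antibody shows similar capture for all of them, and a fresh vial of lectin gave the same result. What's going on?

Suspect your negative control first. Ordinary Pichia glycans lack galactose, yet ECL can bind a yeast-made glycoprotein as strongly as a galactosylated one, possibly through high-mannose glycans. Your cutoff of 11,600 could therefore hide real positives.

This doesn't hold everywhere, so check yours. Run antibody spots without sample, since buffer spots miss ECL binding to the capture antibody's glycans. If they read near 5,800, treat the antibody with PNGase F or use F(ab')2. If they stay low, digest the recombinant with Endo H, where signal loss implicates high-mannose glycans. Signal persisting in 200 mM lactose suggests nonspecific binding, but loss doesn't prove galactose.

Make your negative from serum transferrin treated with neuraminidase and β1-4-galactosidase. Confirm digestion and equal capture, then set the cutoff at its mean plus three standard deviations.

Sera may still read low, because α2,6 sialic acid caps nearly all transferrin's galactose and blocks ECL. On the same slide, compare a few with and without neuraminidase, using asialotransferrin as a positive control. A large rise confirms capping. For total galactosylation, desialylate everything, subtract identically treated blanks and report continuous values normalised to captured transferrin.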